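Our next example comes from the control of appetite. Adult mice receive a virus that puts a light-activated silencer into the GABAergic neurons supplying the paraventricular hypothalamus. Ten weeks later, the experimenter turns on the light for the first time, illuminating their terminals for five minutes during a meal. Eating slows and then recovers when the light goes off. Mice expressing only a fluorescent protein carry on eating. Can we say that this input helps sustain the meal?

You might hesitate at those ten weeks. When adult neurons lose inhibition continuously for that long, as after deletion of the GABA-A γ2 subunit, they can die, and what looks like activation may be a lesion. But ask how long inhibition was actually missing here. The silencer needs light, and the light was on for five minutes. Eating even recovered afterward. So go ahead with the ordinary analysis: compare each animal's light-on and light-off feeding, test that change against the fluorescent controls, and conclude that this input supports ongoing eating.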